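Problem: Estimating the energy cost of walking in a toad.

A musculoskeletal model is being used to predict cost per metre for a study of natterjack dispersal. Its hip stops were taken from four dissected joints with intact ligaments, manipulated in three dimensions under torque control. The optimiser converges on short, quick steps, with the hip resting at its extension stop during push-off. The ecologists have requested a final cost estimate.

Calculate the cost with both the measured stops and widened ones, and deliver the results together. The extension stop may be dictating step length, and hence cost, although a living toad could pass it. Walking can exceed a small cadaver sample by roughly 20°, while specimens themselves can disagree by tens of degrees.

List each specimen's extension endpoint with its accompanying rotations. Omit each specimen in turn and note how far it exceeds the remainder. Use those excesses and the overall spread to choose several wider settings, always forbidding bone overlap and disarticulation. Check the torque records too, because uniformly cautious handling narrows every specimen's range without showing up as disagreement.

Reoptimise at each setting and record step length, peak extension and cost. If cost barely changes, this uncertainty matters little for dispersal. If it changes appreciably, pass the whole interval to the ecologists.

The 20° figure has slender support and is not a correction factor for toads. To choose among the solutions, compare their full strides with living bone poses, preferably from biplanar X-ray video.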